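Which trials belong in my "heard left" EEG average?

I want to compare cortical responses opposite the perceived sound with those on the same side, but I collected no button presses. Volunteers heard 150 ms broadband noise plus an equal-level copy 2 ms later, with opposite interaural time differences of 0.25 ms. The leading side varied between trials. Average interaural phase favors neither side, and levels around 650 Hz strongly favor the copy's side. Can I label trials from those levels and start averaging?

Best answer: That would probably reverse your hemisphere comparison. Label left-leading trials "predicted left."

Plot level differences across the entire bandwidth. Yours alternate in sign, giving little net pull despite the imbalance near 650 Hz. They pull toward the copy when they agree across frequency, as they would if your delay equaled the 0.25 ms interaural difference.

Neutral average phase also conceals a lead advantage during the overlap, plausibly because hearing emphasizes timing during rising within-band envelopes. These labels describe tendencies, so confirm them in a short listening session.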